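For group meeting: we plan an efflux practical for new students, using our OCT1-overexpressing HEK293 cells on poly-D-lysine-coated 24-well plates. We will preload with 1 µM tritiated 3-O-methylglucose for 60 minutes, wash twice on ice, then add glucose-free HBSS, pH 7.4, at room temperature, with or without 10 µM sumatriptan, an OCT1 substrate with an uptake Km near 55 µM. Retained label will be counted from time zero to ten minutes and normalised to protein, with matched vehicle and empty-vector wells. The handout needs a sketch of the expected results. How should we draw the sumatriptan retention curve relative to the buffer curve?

The familiar sketch for an exchange experiment shows the outside substrate speeding loss of label, because a loaded carrier returns to its inward-facing state faster than an empty one. That only works if the label leaves on the same carrier. Ours is 3-O-methylglucose, a neutral sugar that moves through the endogenous GLUTs of HEK293 cells and is not a recognised OCT1 substrate. Good loading and brisk efflux would both occur without any OCT1 at all.

Could sumatriptan slow the loss instead? It would have to inhibit GLUTs, and we have no reason to expect that at 10 µM. At about a fifth of its Km, it will run OCT1 at roughly 15% of maximal uptake, so it will enter the cells, but raising the concentration would only drive a carrier that the sugar isn't using.

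We should also consider indirect coupling. Cation uptake could depolarise the cells slightly, but facilitated sugar transport is electroneutral, and this little drug will have a negligible osmotic effect. Glucose-free buffer won't trap the tracer either, since 3-O-methylglucose is barely phosphorylated and remains free to leave.

Timing affects the shape. GLUT-mediated efflux can be quick even at room temperature, so some label may escape during the cold washes and much of the rest in the first few minutes. Two curves could also coincide simply because both had already reached background, but the time-zero counts and early points will show whether there was a real decline to compare. That uncertainty changes the steepness we draw, without giving us a reason to separate the lines.

We will draw the sumatriptan curve directly on top of the buffer curve, both starting at 100% and falling towards a low plateau, with the time course marked as schematic. Empty-vector wells should give essentially the same pair. The caption will explain that sumatriptan and the sugar use different transporters, so no trans-stimulation is expected. We are very confident of the overlap, within ordinary well-to-well scatter.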